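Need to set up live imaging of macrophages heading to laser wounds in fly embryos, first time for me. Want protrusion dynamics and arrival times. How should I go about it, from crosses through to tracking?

Cross srpHemo-Gal4 to flies carrying UAS-Lifeact-GFP and a red nuclear marker such as UAS-RedStinger, giving you protrusions and easily tracked nuclei. UAS-GMA is a good alternative, and two driver copies help if the signal is dim. Cage the flies on yeasted apple juice plates two days ahead, then collect overnight at about 22°C.

Dechorionate in 50% bleach for two minutes, rinse well and pick stage 15 embryos, when macrophages lie along the ventral midline and in lateral rows. Mount them ventral side up on a gas-permeable dish in halocarbon oil, with a coverslip on spacers, since squashing or hypoxia stops migration.

Use a spinning disc at 40x or 63x. Record five minutes of baseline, then wound the ventral epidermis, aiming for about 20 to 30 µm across. Calibrate the laser on spare embryos first, because puncturing the vitelline membrane causes leaks. Take 20 µm stacks at 1 to 1.5 µm steps every 30 seconds for an hour, or shallower stacks every 5 to 10 seconds for protrusions. Expect the first arrivals within about ten minutes.

Track nuclei in Fiji's TrackMate, defining arrival as entering a fixed distance from the wound edge, and measure protrusion area gained and lost from GFP outlines. Record wound size and each cell's starting distance, as both affect arrival. Aim for 10 to 15 embryos per condition, plus unwounded controls, and treat embryos as replicates.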